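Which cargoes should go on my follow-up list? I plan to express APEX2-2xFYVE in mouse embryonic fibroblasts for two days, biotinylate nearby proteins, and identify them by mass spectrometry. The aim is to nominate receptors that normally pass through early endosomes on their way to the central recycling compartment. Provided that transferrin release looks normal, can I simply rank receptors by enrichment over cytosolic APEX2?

Your enzyme rides on a PI3P-binding domain for two days. In Balb 3T3 cells, that domain abolishes the central recycling compartment, even in dimmer cells, without changing transferrin release. If it works by masking PI3P, your fusion may do likewise, and enrichment could reflect misplaced cargo.

Load labelled transferrin for 45 minutes, stain Rab11a, and score central clusters by confocal in a few dozen expressers, including weak ones. Compare untransfected, APEX2-only and double C215S cells. If clusters are depleted, try briefer or weaker expression and reimage. Rank receptors only from conditions matching those controls; otherwise, localize candidates in probe-free cells.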